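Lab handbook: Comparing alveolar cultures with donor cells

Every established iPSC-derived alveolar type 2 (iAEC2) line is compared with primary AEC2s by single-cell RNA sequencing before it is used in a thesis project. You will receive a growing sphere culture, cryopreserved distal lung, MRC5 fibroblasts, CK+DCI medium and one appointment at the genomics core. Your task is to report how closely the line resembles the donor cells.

1. Reserve MRC5 for primary cells, which need them. Sharing feeders seems fair, but within a week iAEC2s lose SFTPC and some turn KRT17-positive, understating the resemblance.
2. Seed primary cocultures about 21 days before your appointment, because they grow slowly.
3. Seed feeder-free iAEC2s, also in CK+DCI, about seven days before it, so both are captured at similar confluence.
4. Disclose the differing feeders and durations, since either can affect expression.
5. For unfamiliar lines, pilot growth rates and a week's coculture beforehand, checking SFTPC and KRT17, because the evidence covers only one line.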